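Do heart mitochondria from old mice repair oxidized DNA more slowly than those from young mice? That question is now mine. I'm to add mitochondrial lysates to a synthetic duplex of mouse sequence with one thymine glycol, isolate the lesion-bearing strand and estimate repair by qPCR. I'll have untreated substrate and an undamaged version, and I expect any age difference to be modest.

First I must settle where the primer ends. My lead candidate spans the lesion, pairs it with A and stops one base later (+1). That placement suppresses a synthetic thymine glycol hairpin up to roughly 50-fold, while conventional primers stopping short let more unrepaired hairpin pass as repaired. Similar leakage here could bury a modest age effect.

Mouse sequence might favor another position, so I'll line up ends several bases early, −1, 0, +1 and +2 on one plate against equal damaged and undamaged inputs. Everything gets normalized to a lesion-free amplicon on that strand.

I need Taq without proofreading, since proofreading erases most of the hairpin's discrimination. I'll use 200 nM primers, 100 attomoles of template and touchdown annealing: 10 cycles from 64 °C, down 0.4 °C each, then 30 at 60 °C.

Each sample's test-minus-reference threshold cycle, less the undamaged version's, gives ΔΔCt. With f = 2^(−ΔΔCt) and b as untreated substrate's f, repair is (f − b)/(1 − b).

I'll commit the lysates to the most discriminating primer that amplifies undamaged DNA well.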